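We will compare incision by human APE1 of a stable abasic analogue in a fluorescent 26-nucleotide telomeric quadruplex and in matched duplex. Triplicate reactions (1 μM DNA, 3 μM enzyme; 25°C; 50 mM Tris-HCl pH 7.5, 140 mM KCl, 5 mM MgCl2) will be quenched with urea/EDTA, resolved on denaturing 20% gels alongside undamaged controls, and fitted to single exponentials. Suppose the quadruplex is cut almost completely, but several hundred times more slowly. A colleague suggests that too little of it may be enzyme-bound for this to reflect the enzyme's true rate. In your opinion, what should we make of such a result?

Your colleague's concern can be sized with a binding calculation. With enzyme in excess and rapid binding, the observed rate is roughly the rate within the complex multiplied by the fraction of DNA bound. At 3 μM enzyme and 1 μM DNA, a dissociation constant of 100 nM gives about 95% bound, 1 μM gives 70%, and even 10 μM gives 20%. Explaining a several-hundredfold slowdown would require a constant near 1 mM. That is implausibly weak for APE1, which binds abasic DNA tightly and also binds quadruplexes. Magnesium and 140 mM KCl may weaken binding, but incomplete occupancy should cost a few-fold at most.

I would also consider whether the enzyme is cutting a rare, locally opened form of the DNA. Nearly complete cleavage excludes a small, permanently susceptible contaminant as the source of product, but allows slow conversion of the whole population through a cleavable conformation. The fitted constant could therefore describe rearrangement or escape from an unproductive complex. That would still be a real kinetic penalty imposed by the quadruplex.

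The timescale of the duplex reaction matters for the exact ratio. Single-turnover incision can occur at roughly hundreds per second, so it needs rapid quenching and may approach the limit set by association. If the duplex is already fully cut at your first time point, the ratio is only a lower bound, which strengthens the conclusion.

I would read the result as showing that APE1 can incise essentially all of this quadruplex substrate, but does so far more slowly than duplex, for reasons that scarce binding cannot reasonably explain. Report an observed single-turnover rate for this lesion position and buffer, without assigning it specifically to the chemical step. If your colleague wants direct confirmation, tripling the enzyme should change the rate little, whereas their explanation predicts a roughly threefold increase.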